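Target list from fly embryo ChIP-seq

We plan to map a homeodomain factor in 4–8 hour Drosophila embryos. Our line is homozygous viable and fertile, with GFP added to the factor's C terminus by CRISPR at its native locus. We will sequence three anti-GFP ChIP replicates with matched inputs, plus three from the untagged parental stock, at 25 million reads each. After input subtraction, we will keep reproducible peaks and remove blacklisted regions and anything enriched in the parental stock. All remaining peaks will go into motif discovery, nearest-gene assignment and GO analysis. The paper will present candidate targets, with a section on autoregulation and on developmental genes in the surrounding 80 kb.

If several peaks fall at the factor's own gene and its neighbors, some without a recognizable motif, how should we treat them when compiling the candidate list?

Because the GFP sits at the native locus, your factor's gene and its neighbors should be at normal copy number and under their usual regulation. A tagged BAC would be different, since it could add tens of kilobases of extra sequence that maps back to this very region while also raising the dose of the factor. Your design avoids both problems, and an unintended duplication should show in the matched inputs.

The insertion could conceivably bring binding sites of its own. A retained 3xP3 eye marker, for example, contains sequences that some homeodomains recognize. But you describe only GFP, and signal from inserted DNA should fade within roughly a fragment length of the junction. That would be a poor explanation for several separate peaks across 80 kb. GFP could also alter the protein's stability or contacts, though healthy, fertile homozygotes argue against a major disturbance, and I see no reason for a subtle one to favor neighboring genes. The protein is made in the cytoplasm, so the antibody cannot recover the locus through newly made GFP tethered to its own transcript.

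The antibody and beads can pick up chromatin nonspecifically, particularly at open, active genes. Those same regions should be open in your parental embryos, however, and three parental ChIPs are the right control for that background.

Missing motifs are not grounds for exclusion either. Homeodomain proteins use weak sites and bind with partners, and crosslinking can capture promoters that contact a bound enhancer. I would expect peaks without a clear motif throughout your dataset. A cluster around a developmental regulator is also unsurprising, since such genes often have several enhancers and regulate themselves. Binding alone won't prove autoregulation, but you are presenting candidates, which is the claim these data can support.

I am fairly confident that your plan is right as it stands. Keep the peaks that pass your filters, with or without a motif, and carry them into motif discovery, gene assignment and GO analysis exactly as you would peaks anywhere else.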